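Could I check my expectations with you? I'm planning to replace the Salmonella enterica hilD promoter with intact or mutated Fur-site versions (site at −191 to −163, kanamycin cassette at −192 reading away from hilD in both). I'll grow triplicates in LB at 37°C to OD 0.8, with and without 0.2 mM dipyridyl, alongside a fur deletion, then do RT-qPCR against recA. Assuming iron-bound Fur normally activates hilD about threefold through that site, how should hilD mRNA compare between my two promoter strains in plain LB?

I start with the iron. Plain LB normally supplies enough to keep Fur loaded at OD 0.8, so the intact site should be occupied, while an effective site mutation should remove that activation.

My main question is whether a cassette immediately beside the site could alter transcription. It reads away from hilD, so direct read-through is unlikely, and any general effect on local supercoiling or upstream sequence is shared by both strains. To erase the difference, it would have to block Fur binding or make Fur unnecessary. That is possible, but the whole site and everything between it and hilD are retained, so I think a modest shift in both baselines is more likely. Your dipyridyl treatment will also help show whether the intact construct still responds to iron.

I therefore expect about threefold more hilD mRNA in the intact-site strain than in the mutated-site strain in plain LB. That puts the mutant at roughly one third, or about 1.6 cycles later after normalising to recA. Dipyridyl should narrow the gap, mainly by lowering the intact strain. The fur deletion should also be low, though its wider effects mean it need not match the site mutant exactly.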